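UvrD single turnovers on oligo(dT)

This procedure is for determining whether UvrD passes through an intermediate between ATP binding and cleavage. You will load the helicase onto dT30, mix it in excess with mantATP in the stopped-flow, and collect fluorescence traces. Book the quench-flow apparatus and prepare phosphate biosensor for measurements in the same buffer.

1. Confirm hydrolysis, because an inactive complex can lack a slow phase.

2. If that phase is missing, determine product retention, since release might conceal a rise. With mantADP in large excess over UvrD-DNA, fit kobs = kon[mantADP] + koff and verify koff by unlabeled ADP chase. Calculate Kd = koff/kon and the approximate bound fraction, [E]/([E] + Kd), using post-mixing enzyme concentration.

3. Follow any missing phase with another hydrolyzable analog whose product stays bound, because one label can miss what another detects. Deac-aminoATP works for PcrA, but check its retention on UvrD. Even a fully retained label may be insensitive.

4. For any slow phase, confirm that changing enzyme concentration leaves its rate unchanged, to exclude binding. With mant, confirm it using 3′-mant-2′-deoxyATP, to exclude mixed-isomer effects.

5. Time cleavage and phosphate release. Equal rates leave order unresolved, because slow steps pace the fast ones after them.

6. Suppress cleavage using ATPγS with the same label, and verify negligible hydrolysis throughout the trace. Record a step before cleavage only if the phase survives.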